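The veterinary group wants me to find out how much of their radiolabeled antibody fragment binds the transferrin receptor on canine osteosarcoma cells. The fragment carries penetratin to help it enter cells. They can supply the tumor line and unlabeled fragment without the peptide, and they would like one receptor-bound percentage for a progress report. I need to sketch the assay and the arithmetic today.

Normally I'd subtract blocked wells from total wells, but that counts any displaced off-target binding as receptor binding, so it isn't even a dependable floor. The warning comes from an L-penetratin anti-EGFR nanobody, whose binding to supposedly receptor-negative HEK293 monolayers is partly blocked by peptide-free nanobody. That isn't established for this fragment on dog cells, so I need my own control.

I'll ask for cells verified to lack the target, ideally a knockout of their line if it will grow. Both lines get conjugate with and without unlabeled fragment, in matched replicates. If the target-free cells lose signal beyond the scatter, I'll first try taking their loss away from the tumor cells' loss.

Can I promise that this works? I can trust a loss on truly target-free cells to reveal receptor-independent blocking. I can't promise that the arithmetic recovers true receptor binding, since it is unvalidated and needs both lines to share the same displaceable background. The group will get the blockable percentage, with any corrected figure beside it as an estimate.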